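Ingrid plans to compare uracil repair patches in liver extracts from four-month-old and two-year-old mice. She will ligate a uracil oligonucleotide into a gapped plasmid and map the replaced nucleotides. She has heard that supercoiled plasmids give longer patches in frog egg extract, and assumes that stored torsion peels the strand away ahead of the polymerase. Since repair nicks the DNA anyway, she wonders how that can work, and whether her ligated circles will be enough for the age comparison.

The effect is real. In Xenopus egg extract, a uracil substrate that stops at two nucleotides when relaxed gives longer patches in about two-thirds of repairs when negatively supercoiled. The starting topology is responsible, even though incision releases the supercoils.

How it acts is less settled. Ingrid's peeling model sits awkwardly with the loss of torsion at the nick. More plausibly, supercoiling alters how proteins gather on the DNA before incision, but she should treat that as a hypothesis.

Her ligated circles are relaxed, so they could conceal long patches at either age, along with any age difference in those patches. Liver need not behave like eggs, since the shift can be modest, as in HEK293 extract. She should find out as follows.

1. Divide one ligated preparation in two. Incubate 150 µg, at about 1.5 µg/µl, with 0.5 µl of Supercoil-It HS gyrase in 1× buffer for three hours at 37°C. Handle the other portion identically without enzyme.
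2. Extract both with phenol-chloroform, precipitate them, and verify their topologies on a chloroquine or intercalator-free gel.
3. Give both forms to young and old extracts, in replicate, starting with 150 nM plasmid and 1.5 µg/µl protein for about an hour. Match the concentrations carefully, because a two-fold difference in extract shifts patch sizes and could pass for an age effect.
4. Check that repair has finished, and count each patch from the lesion downstream.
5. Repeat with several downstream sequences before making a general claim, as some allow longer patches even on relaxed DNA.

If the forms agree within replicate scatter at both ages, she can continue with relaxed circles for that lesion and sequence. If they differ at either age, she should report the age comparison separately for each topology. Her first experiment should include all four combinations of age and DNA form.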